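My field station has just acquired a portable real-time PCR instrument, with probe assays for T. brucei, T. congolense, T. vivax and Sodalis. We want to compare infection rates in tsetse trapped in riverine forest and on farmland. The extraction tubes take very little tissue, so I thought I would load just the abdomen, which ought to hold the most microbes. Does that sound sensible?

Load the head and attached proboscis instead, and run all four assays on that extract. It yields every one of your targets, including T. brucei more often than dissection would predict.

Wild tsetse feed every few days, and abdomens reportedly retain trypanosome DNA from a meal for up to eight, so your habitat comparison would partly measure diet. Heads appear to clear within 24 hours. Those timings are provisional and may be longer with sensitive probes, so test both parts from some flies. Treat head positives as an indicator of infection without assuming transmissibility.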